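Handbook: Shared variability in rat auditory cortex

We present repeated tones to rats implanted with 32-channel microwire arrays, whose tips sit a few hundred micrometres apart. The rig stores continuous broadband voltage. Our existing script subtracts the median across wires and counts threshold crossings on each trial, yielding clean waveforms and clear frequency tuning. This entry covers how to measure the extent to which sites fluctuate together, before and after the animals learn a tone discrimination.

Whiten the voltage across channels before detecting spikes, using a covariance estimated with the spikes left out. The median removes only what the whole array shares. Background common to some of the wires remains and can carry them over threshold together, even when waveforms and tuning look healthy. For Poisson-like counts with a fraction c of shared false events, r_observed ≈ c + (1 − c)r_true, so 10% contamination nearly doubles a correlation of 0.10.

1. Measure each pair's fraction of existing crossings that coincide within ±0.5 ms. Chance is the partner's rate times 1 ms. A widespread excess points to shared background, which discarding a few wires will not cure.
2. High-pass the raw voltage at 300 Hz with a third-order Butterworth filter, forward and backward to preserve timing. Drop dead wires and subtract the median, giving X.
3. Decompose the channel covariance as C = EΛEᵀ and build W = E(Λ + εI)^(−1/2)Eᵀ. Use just enough ε to stabilize near-zero eigenvalues. This form, called ZCA, keeps each output tied to its wire.
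4. Flag events beyond 3σ in WX and recalculate C from the unflagged parts of X. Otherwise, spikes would help define the background being removed. Rebuild W and apply it to all of X.
5. Detect negative crossings at 6σ of the whitened background and align them to their troughs. Inspect the waveforms, because this threshold may need adjusting.
6. Discard deflections beyond 20σ as artifacts. Keep the deeper of two troughs within 0.2 ms to avoid double counting.
7. Plot coincidences and correlations against distance for both pipelines. Excess coincidences should mostly disappear, with rates and waveforms preserved. Match rates if they drop, since losing spikes also reduces correlations.

Support comes from qualitative observations in macaques, so use step 7 to establish the effect in our rats. Whitening can distort real submillisecond synchrony, and drift and multiunit pooling can still raise correlations.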